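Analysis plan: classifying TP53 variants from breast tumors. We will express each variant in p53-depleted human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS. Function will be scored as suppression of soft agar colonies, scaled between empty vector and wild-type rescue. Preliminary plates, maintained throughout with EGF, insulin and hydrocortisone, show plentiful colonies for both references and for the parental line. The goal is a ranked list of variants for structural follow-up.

Ranking will wait until the references separate. Continuous supplements can permit colonies despite functional p53, making working variants look inactive. We will wash and replate cells with RAS induced, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay. All three return on day 3, with counting at about three weeks. Because this timing rests on one cell system, we will first pilot the references under both schedules, requiring sparse wild-type colonies and plentiful empty-vector colonies. Scores will describe suppression of colony formation after transient supplement deprivation.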